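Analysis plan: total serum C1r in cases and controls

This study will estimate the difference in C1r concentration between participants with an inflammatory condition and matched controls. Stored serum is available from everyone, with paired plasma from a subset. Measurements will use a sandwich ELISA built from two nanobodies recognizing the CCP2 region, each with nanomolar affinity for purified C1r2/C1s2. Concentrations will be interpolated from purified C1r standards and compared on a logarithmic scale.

Only measurements made after calcium chelation will enter the primary analysis. Sera will be diluted 1:100, and further as the curve requires, in PBS supplemented with 5 mM EDTA, 0.5% BSA and 0.05% Tween-20. Standards will share this diluent, and capture will last two hours at 37 °C.

Chelation is specified because serum C1r resides almost entirely in calcium-dependent C1, whose assembly is thought to obstruct these epitopes. Affinity for a tetramer lacking C1q does not establish detection in serum. Calculated dissociation on dilution will not be accepted as a substitute, since signal can remain absent at 1:100.

As this treatment has not been shown to give accurate quantification, the following criteria must be met before groups are compared:

1. EDTA must raise the serum signal without similarly raising that of purified C1r, and a higher EDTA concentration must give no further rise.
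2. Treated serum must agree with matched EDTA plasma.
3. Results must be consistent across dilutions after correction.
4. C1r-depleted serum and purified C1s must read near blank.

Spike recovery will count as supporting information only.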